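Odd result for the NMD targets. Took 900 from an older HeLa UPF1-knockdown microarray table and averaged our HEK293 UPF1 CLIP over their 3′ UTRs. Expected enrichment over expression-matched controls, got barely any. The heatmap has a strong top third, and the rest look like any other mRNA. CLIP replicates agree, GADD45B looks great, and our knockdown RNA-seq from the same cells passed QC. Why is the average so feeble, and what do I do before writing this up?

Most likely, only about a third of your list consists of direct NMD targets in HEK293, and the rest dilute the average. An older HeLa knockdown table includes indirect responders, cell-specific targets and array noise. With concordant replicates and a good GADD45B signal, I would not repeat the CLIP.

Start by putting your own knockdown fold changes beside the heatmap rows. If the strong third rises and the rest barely move, the list is the explanation. Then work through these steps.

1. Redefine the targets from your HEK293 RNA-seq. Reasonable cutoffs are at least 1.5-fold up at an FDR below 0.05, with enough expression for CLIP detection. Favour genes whose exonic reads rise more than their intronic reads, which suggests stabilisation. Published SMG6 or SMG7 depletion data provide useful independent support.

2. Check the isoforms, particularly if the weak rows do respond to knockdown. NMD often acts on a minor isoform whose effective 3′ UTR begins at a premature stop, so the canonical UTR mostly reports the stable transcript. Quantify with Salmon and use the responsive isoform's coordinates.

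3. Check the comparison. UPF1 binds most 3′ UTRs, so even real targets may show modest enrichment. Normalise each UTR to input or untreated RNA-seq, and use nonresponsive controls matched for UTR length and GC content as well as expression. Also confirm that the top third remains strong after normalisation, since it could simply be the most abundant third.

Do not select the top third by CLIP signal and then report its enrichment, because that is circular. Fix the criteria first, then show cumulative distributions of per-gene enrichment for HEK293 targets, HeLa-only genes and controls, keeping the original 900 as a supplementary plot.

If the new set is still barely enriched, report that total UPF1 occupancy distinguishes targets poorly in these cells. Phosphorylated UPF1 is a better marker, and half-life measurements on a few transcripts after knockdown would test whether they are stabilised.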